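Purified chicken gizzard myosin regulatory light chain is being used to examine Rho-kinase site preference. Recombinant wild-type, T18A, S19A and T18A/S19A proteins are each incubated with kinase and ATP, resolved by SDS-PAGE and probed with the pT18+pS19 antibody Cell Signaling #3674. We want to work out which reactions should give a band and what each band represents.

At these sites, wild type can acquire both phosphates, T18A only pS19, S19A only pT18, and T18A/S19A neither. On immunoblots, #3674 binds both the doubly phosphorylated protein and pT18-only S19A. Hence wild type and S19A should give bands, while the other two should not.

It follows that a band cannot count phosphates. Native lysates, which probably contain little pT18-only protein, can hide this, as can immunofluorescence. Therefore validate each mutant in your own assay, especially since this pattern comes from endothelial cells. On Phos-tag gels, the S19A signal should migrate with mono-phosphorylated wild type.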